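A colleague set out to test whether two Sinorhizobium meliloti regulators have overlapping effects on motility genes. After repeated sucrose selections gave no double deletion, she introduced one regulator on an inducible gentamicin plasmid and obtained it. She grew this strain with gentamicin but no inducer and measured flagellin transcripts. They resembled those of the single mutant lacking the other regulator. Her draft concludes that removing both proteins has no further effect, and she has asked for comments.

Data like these can arise when an uninduced promoter still supplies enough protein to make a double mutant act like a single. Gentamicin and plasmid carriage add shifts of their own, so the conclusion is not yet supported.

Nothing here shows that the plasmid must stay, because counterselection can miss viable mutants. She should freeze a reference and passage independent cultures in rich medium without drug or inducer, at 1:1,000 daily for several days. Replica plating each passage will identify the earliest sensitive colonies. PCR should establish both deletions and the absence of the vector and the supplied gene's interior.

I would also require genomes of the parent, intermediate and cured clones, since sibling clones share construction mutations. Any extra mutation needs two tests: growth after verified expression of the intact gene, and flagellin transcripts after disrupting it alone in the parent. She can then remeasure transcripts and growth beside plasmid-free controls without additives.

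Curing has little precedent and may fail here. Mutant-specific plasmid retention, severe sickness or suppressor dependence would justify depletion, labelled as such, with residual protein measured.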